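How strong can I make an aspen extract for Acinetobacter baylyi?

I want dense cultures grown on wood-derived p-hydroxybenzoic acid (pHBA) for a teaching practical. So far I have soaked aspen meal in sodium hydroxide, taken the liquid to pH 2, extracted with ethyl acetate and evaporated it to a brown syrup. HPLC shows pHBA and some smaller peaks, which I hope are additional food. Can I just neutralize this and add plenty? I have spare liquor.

Start again with your spare liquor, extracting at pH 5.5 and then pulling the pHBA back into plain water. Every acid in the syrup needs neutralizing, whether or not your detector sees it. Such material can take around four moles of ammonia per mole of pHBA, and the resulting inhibition can easily cancel the benefit of those smaller peaks.

Use two ethyl acetate extractions, each matching the liquor's volume. Stronger acids presumably remain behind at this pH. Next, shake the combined solvent with successive water portions, each about an eighth of its starting volume, topping up the ethyl acetate as it shrinks. Expect around twenty portions, and let HPLC tell you when to stop. Evaporate the water to about 75 mM pHBA and neutralize with a recorded amount of ammonium hydroxide.

Now calculate ammonium divided by pHBA, in moles. You want nearly one. Your maximum loading is at most the culture's spare ammonium tolerance, after medium and pH control, divided by that ratio.

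This rests on sparse experience with another bacterium, so confirm recovery and test your strain against increasing ammonium before class.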